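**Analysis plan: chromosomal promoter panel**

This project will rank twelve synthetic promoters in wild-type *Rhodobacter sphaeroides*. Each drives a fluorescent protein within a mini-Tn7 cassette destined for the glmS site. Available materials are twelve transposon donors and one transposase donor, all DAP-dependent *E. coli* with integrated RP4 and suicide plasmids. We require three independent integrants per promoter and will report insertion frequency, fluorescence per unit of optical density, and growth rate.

**Construction.** All matings will contain a counterselectable pEVS104 helper strain, since donor-encoded RP4 alone may deliver no integrants in this species. Starting volumes of washed OD600 3 cultures will be 1 mL recipient, 0.2 mL transposase donor, 0.4 mL transposon donor and 0.4 mL helper. Mating on DAP agar at 30°C will last four hours or overnight, followed by selection on DAP-free Sistrom's medium.

We will concurrently prepare a recipient constitutively expressing tnsABCD from pBBR1, because pre-existing transposase markedly increases recovery. Its integrants will undergo 24 hours of unselected growth, and twenty colonies will be screened for plasmid loss.

**Yield.** Since supporting evidence is sparse, one cassette will first be tested with and without each modification. Frequency will equal resistant CFU divided by total recipient CFU. Frequency multiplied by recipients plated will predict colony numbers and determine how many matings to run. Empty plates will be reported as below detection, without being attributed to promoter toxicity.

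**Measurements.** Only plasmid-free, PCR-confirmed clones will be ranked. Their growth will be compared with the parent's in the assay medium.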